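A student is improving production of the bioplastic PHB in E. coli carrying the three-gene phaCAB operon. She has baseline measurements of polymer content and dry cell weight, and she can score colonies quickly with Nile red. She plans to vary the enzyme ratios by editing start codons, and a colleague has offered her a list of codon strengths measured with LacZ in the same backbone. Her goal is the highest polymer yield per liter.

She should randomize all three start codons in the operon and screen for PHB.

Question 1: Why not design the ratios from the LacZ list?

Answer: A start codon's strength depends on the gene that follows it. Values can differ severalfold with the same upstream DNA, familiar starts can reverse order, and a codon silent on LacZ may work well elsewhere. The list could exclude her best options.

Question 2: How can she search 64³ combinations?

Answer: She needs only one good combination. After checking for nearby in-frame starts, she assembles genes carrying N at each start position and sequences the pool to check its balance. The chance of a hit is 1 − (1 − f)^n for n colonies and useful fraction f. If one in a thousand is useful, 3,000 colonies give 95%. She prescreens with Nile red, measures polymer and biomass against the parent, and sequences, rebuilds and retests the best.

Question 3: A winner has an unusual phaA start. Was PhaA reduced?

Answer: Only a protein measurement can tell. Within an operon, losing a standard start can accompany increased protein with unchanged mRNA.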